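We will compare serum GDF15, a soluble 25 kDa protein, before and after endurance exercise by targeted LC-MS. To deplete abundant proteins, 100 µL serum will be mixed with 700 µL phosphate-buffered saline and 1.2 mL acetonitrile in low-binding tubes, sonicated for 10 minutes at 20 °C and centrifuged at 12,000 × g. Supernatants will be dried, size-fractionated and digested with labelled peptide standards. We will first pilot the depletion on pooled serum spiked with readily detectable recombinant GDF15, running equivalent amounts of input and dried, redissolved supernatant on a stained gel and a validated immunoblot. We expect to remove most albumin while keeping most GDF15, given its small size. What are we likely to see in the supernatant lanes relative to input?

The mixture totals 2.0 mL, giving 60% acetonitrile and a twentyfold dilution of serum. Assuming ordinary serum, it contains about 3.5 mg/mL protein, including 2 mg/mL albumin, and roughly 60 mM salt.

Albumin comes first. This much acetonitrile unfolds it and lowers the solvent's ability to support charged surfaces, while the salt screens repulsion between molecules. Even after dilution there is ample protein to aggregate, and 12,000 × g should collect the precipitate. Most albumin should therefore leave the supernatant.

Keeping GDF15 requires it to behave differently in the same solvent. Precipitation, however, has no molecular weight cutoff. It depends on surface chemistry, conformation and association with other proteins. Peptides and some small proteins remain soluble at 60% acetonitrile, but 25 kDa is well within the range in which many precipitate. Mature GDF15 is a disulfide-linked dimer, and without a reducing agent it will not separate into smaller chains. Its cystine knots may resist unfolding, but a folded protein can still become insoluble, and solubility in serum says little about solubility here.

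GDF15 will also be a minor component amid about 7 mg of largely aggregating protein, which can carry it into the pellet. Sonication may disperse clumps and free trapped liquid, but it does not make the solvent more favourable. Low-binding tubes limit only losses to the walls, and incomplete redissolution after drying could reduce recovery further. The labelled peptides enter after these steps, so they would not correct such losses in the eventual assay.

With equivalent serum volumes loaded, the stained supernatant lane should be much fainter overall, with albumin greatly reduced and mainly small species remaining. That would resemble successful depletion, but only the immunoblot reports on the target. Predicting that band requires asking whether the salt invoked for albumin also decides the fate of GDF15. Charge screening is not selective, and most of the 60 mM comes from the phosphate-buffered saline. A small protein that would remain dispersed in acetonitrile and water could therefore aggregate in this mixture.

Principles alone cannot locate the two precipitation thresholds. It is an empirical matter that abundant serum proteins come down at roughly 50–60% acetonitrile with or without added salt, whereas small targets come down earlier as salt rises. Water tends to leave a narrow range, around 60–65%, in which albumin is removed and proteins such as GDF15 remain dissolved. Saline tends to abolish that range, although the support for this is qualitative and gives no recovery figure.

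The likely result is thus depleted albumin together with a markedly weaker GDF15 band, with the diluent chiefly responsible for the lost target. The 700 µL of saline should be replaced by pure water, leaving the other volumes unchanged. A pilot comparing the two diluents, with matched supernatant and pellet fractions on the immunoblot, will show whether that restores recovery before any exercise samples are used.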